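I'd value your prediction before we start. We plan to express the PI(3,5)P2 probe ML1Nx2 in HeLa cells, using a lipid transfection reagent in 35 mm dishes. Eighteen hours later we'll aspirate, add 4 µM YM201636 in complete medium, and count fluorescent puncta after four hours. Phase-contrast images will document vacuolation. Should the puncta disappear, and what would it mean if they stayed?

Any prediction assumes that the dose you prepare is the dose that stays dissolved. You are adding it to a dish that has just held a different mixture, and one aspiration leaves a film in which old and new ingredients can meet. If they are incompatible, an underdose can pass for an insensitive target.

Fully delivered, your treatment can nearly eliminate ML1Nx2-labelled vesicles. However, YM201636 has been seen to precipitate readily when transfection reagents are present. The mechanism and the extent of loss are undetermined, but your plan could leave more puncta than it should, and uneven numbers between dishes. Because the probe's specificity is disputed, you might take that as evidence that it binds something else. Your phase images could encourage the mistake, since mild vacuolation occurs at 100 nM, one fortieth of your intended concentration.

Put at least three washes with complete medium ahead of the drug. Use about 2 mL each time, warm and drug-free, rocking before you aspirate, and do the same for the controls. Then add inhibitor made up in medium that has never contacted the reagent. Look for crystals after dosing and again before imaging, alongside a transfected vehicle dish, and check that mock-transfected cells vacuolate as strongly as untransfected ones. If puncta persist and either check is doubtful, repeat with more washes. Confirm with apilimod, at 30 to 100 nM for four hours, before drawing conclusions about the probe.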